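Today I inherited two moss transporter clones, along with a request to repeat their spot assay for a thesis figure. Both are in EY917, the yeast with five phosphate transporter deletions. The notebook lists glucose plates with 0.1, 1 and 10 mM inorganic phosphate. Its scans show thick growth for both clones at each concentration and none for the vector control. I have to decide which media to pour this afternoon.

The standard recipe offers only inorganic phosphate, and its drawback is that a feeble transporter may never deliver enough for visible growth. Had either clone failed, I would add a matching series with 1 mM glycerol-3-phosphate to sustain the cells while I looked for a small advantage. Both grew thickly even at 0.1 mM, though, so I have no negative to explain. I will pour the same three concentrations, spot tenfold dilutions beside the vector, known-transporter and wild-type controls, and photograph the plates after incubation at 28°C.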